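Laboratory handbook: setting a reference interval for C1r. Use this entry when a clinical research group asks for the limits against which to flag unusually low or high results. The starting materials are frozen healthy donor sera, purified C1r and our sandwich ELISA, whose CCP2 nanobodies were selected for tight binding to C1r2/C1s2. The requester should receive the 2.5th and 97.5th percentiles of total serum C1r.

Almost all C1r in serum is bound up with C1s and C1q in C1, a complex held together by calcium. C1 probably covers the CCP2 epitopes, so an interval obtained in ordinary diluent could describe little more than background.

1. Add 1 mL of 0.5 M EDTA per 100 mL of calcium-free PBS with 0.05% Tween-20 and 0.5% BSA. This matters most, because 5 mM EDTA takes C1 apart, whereas dilution may not.
2. Make 1:100 and further serum dilutions, plus standards, in this buffer so that all receive equal treatment.
3. Allow two hours at 37 °C for capture, then wash and detect.
4. Include serum and purified C1r with and without EDTA, because the evidence covers just one nanobody pair. Only serum should gain signal.
5. Confirm agreement across dilutions, with matched EDTA plasma and at higher EDTA, because complete release is unproven and spikes cannot establish it.
6. Require near-blank readings from depleted serum and purified C1s to exclude cross-reaction.
7. Calculate percentiles last, since they inherit any recovery error.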